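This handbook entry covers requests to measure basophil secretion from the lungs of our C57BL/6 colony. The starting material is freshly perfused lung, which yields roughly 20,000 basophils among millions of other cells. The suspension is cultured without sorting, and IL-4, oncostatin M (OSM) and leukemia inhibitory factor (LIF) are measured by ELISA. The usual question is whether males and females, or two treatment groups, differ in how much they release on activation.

A hurried experiment with anti-CD200R3 (Ba13) could report that lung basophils secrete nothing. At 1 µg/mL, this antibody can leave all three cytokines unchanged in digests that respond well to anti-FcεRIα (MAR-1), even though the basophils transcribe Cd200r3. Step 3 therefore matters most.

1. Mince the lung and incubate it for 45 minutes at 37°C in supplemented DMEM containing 1.6 mg/mL collagenase IV and 100 µg/mL DNase I. At 30 minutes, draw it through an 18-gauge needle to break up fragments. Finish with a 70 µm filter and red cell lysis.
2. Load a 96-well plate with one million cells per well in 200 µL of DMEM with serum. Enrichment, IL-3 priming and IgE loading are unnecessary because even naive lung responds.
3. **Stimulate with MAR-1 at 1 µg/mL**, which induces all three cytokines. Set up unstimulated and isotype wells for every group, since baselines can differ.
4. On your first run, add a Ba13 condition to verify the contrast yourself. The evidence is limited, other laboratories report mixed outcomes, and the cause is unknown. Pilot any higher dose, immobilization or priming against MAR-1, and do not assume the problem extends to blood or marrow cells.
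5. **Remove supernatants at 3 hours.** Spontaneous release is lower then, and LIF is still elevated. Only IL-4 and OSM stay raised at 24 hours, so use separate late wells if you need to follow persistence.
6. Confirm activation by IL-4 above isotype. When MAR-1 works and another stimulus does not, question that stimulus before the cell yield or the ELISA.
7. Count basophils by flow cytometry so that abundance is not confused with activity, and stain for c-Kit to detect mast cells. Deplete or purify basophils before naming them as the source, because neutrophils carry OSM transcripts and MAR-1 also recognizes some Fcγ receptors.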